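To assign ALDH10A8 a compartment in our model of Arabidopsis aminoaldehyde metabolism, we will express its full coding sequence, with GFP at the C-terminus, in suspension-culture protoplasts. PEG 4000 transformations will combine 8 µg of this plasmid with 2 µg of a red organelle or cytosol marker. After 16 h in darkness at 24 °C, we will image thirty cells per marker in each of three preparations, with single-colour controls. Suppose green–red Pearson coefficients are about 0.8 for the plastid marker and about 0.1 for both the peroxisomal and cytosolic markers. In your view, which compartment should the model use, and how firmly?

The model should place ALDH10A8 in the plastid, and it can do so with good confidence.

A coefficient of about 0.8 with the plastid marker, against about 0.1 with the other two, is a clear separation. Thirty cells per marker in each of three preparations is ample for a difference that large, and the single-colour controls guard against bleed-through. The C-terminal tag also leaves the N-terminus, where plastid targeting information normally lies, free to work.

Cleavage of the fusion could in principle leave GFP reporting its own location. However, free GFP spreads through the cytosol and nucleus and does not enter plastids by itself. If it made up much of the signal, green would track the cytosolic marker, which is the opposite of what you would be seeing. Any cleavage after import would still mean that the ALDH10A8 sequence had delivered the protein to plastids, so cleavage does not threaten the assignment.

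Enter the enzyme's aminoaldehyde oxidation as a plastid reaction, with fusion colocalisation in protoplasts recorded as the evidence.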